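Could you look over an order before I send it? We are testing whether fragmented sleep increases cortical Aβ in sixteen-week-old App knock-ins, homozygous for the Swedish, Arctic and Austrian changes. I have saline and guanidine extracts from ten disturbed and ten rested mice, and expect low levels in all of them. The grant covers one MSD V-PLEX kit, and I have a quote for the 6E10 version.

Ask for the 4G8 version instead. Although Arctic lies inside its epitope, that does not predict overall assay performance, and 4G8 has been described as the more sensitive kit for brains like yours. The evidence is one group's unquantified observation. To check it, borrow some 6E10 wells and see which kit quantifies each peptide further through identical dilutions of pooled cortex extract, with sound linearity and spike recovery. Mutant peptide may still be under-read, so base your conclusion on the disturbed/rested fold change, where a constant bias should cancel.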